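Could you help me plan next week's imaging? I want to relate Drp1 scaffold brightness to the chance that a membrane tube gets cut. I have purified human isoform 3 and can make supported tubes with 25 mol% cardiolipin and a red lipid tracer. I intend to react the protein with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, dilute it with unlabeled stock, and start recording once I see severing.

Change the label. That reaction essentially eliminates lipid-stimulated GTPase activity, yet your unlabeled stock could still sever tubes, leaving working scaffolds underreported.

1. Prepare monomeric EGFP fusions or a BODIPY-FL iodoacetamide conjugate, and check solubility. GFP costs activity at either terminus. BODIPY can spare stimulation but may promote aggregation, and severing with it is unproven.

2. Most importantly, assay each candidate alone, with wild type in parallel. Labs report conflicting outcomes, especially over the better terminus, so let your measurements decide. Follow phosphate release with malachite green at 37 °C, using 1 µM protein and 1 mM GTP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Run this with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Reject stimulated-to-basal ratios near one, and compare absolute rates.

3. Give each candidate ten minutes alone on tubes, wash, and confirm binding.

4. Image one that passes both tests, with GTP at 25 °C. One working recipe is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1.

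5. In the red channel, compare the fraction cut against unlabeled Drp1 at matched radii. Reduce the probe's share if cutting falls.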